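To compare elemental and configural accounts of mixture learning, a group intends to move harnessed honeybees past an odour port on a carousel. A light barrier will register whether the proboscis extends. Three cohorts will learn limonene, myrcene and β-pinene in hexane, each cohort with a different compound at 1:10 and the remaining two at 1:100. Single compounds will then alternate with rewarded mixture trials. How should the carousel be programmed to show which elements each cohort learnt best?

A binary response can rank odorants only under conditions where bees respond to some more often than others. A light barrier shares this limit with a human observer.

For these mixtures, late presentations at 1:100 or 1:10 bring every compound up to about the mixture's response rate. The differences are then near zero and supply no ranking. Initial presentations at 1:1000 leave only the dominant compound at that rate. It follows that the informative block is the early, dilute one.

An unbroken beam can also mean that the bee smelt nothing. Hence separate bees must demonstrate learning and discrimination of each compound at 1:1000.

Each bee supplies paired scores, so compare compound with mixture by McNemar test at 0.05/k for k comparisons, using unfailing mixture responders. Add an equal-ratio cohort, in which all three compounds fall similarly short at 1:1000. Since a shortfall occurs even there, unequal learning requires a gap between compounds.

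Programme all three 1:1000 presentations ahead of anything stronger, and take each cohort's ranking from that block.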